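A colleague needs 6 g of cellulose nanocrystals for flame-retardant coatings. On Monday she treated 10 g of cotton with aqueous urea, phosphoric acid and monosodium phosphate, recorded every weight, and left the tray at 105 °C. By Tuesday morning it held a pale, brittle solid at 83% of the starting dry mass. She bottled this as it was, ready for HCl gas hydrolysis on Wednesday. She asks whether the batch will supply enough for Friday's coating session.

The figure of 83% matters more than any yield estimate. Urea makes up about half the solids in the usual recipe, so much of it is probably still in her bottle. HCl gas would turn this undercured material black almost on contact, without any heating and beyond recovery. Its pale appearance offers no assurance.

She should postpone coating and resume the cure at 105 °C with ventilation. From her recorded weights, she can calculate the target fraction as 1 − (urea mass / initial dry solids). Repeated weighings should settle slightly above that value once both urea and its labile products have decomposed, normally after two to three days of total heating.

Because no safe residue level is established, she should try the gas on a little blended, air-conditioned solid first and extend the cure if it blackens. She can then hydrolyze for four hours near 1.1 bar, purge, neutralize to pH 6.5, wash below 50 µS/cm and microfluidize. Roughly 7 g is a reasonable planning figure, but only with a finished cure.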